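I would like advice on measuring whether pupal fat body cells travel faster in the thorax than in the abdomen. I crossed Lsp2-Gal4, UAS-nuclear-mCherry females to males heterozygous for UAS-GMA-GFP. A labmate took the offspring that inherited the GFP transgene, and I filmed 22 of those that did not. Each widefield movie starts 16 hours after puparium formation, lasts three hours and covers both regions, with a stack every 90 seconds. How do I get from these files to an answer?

An ordinary paired comparison will answer this. The GMA-GFP in your cross deserves a moment's thought, since expressing it with Lsp2-Gal4 changes fat body cell speed even though the actin can look healthy. Utrophin-GFP changes speed too, with obvious bundles and an overly stable meshwork. Anyone needing actin movies and speeds from the same cells should start with LifeAct-GFP, which does not significantly shift speed, and check it against animals with only a nuclear label.

Your pupae, however, did not inherit the reporter. They already are the nuclear-label-only animals, so there is no further genotype to film and no correction to apply.

1. Make a Z projection at every time point, and confirm that the pixel size and 90-second interval are entered correctly.
2. Mark the thorax and abdomen using the same landmarks in every animal. Decide beforehand how to treat cells that cross the boundary.
3. Track the red nuclei automatically. Review the tracks, repair jumps between neighbours, and retain those lasting 90 minutes or more.
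4. Calculate each cell's speed as its total path length divided by the track's duration.
5. Average those speeds by region within each pupa, giving two numbers per animal.
6. Subtract the abdominal mean from the thoracic mean for each pupa. Report the average difference with its 95% confidence interval, which is the mean ± t × SD/√n. Here SD is the standard deviation of the differences, and t is about 2.08 if all 22 pupae contribute.

At your frame interval, expect roughly 3 µm/min in the thorax and a little over 2 µm/min in the abdomen. Avoid checking your values against movies taken every five minutes, because sparser sampling misses turns and gives lower speeds. If your confidence interval lies above zero, you can conclude that the thoracic cells move faster under these conditions.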